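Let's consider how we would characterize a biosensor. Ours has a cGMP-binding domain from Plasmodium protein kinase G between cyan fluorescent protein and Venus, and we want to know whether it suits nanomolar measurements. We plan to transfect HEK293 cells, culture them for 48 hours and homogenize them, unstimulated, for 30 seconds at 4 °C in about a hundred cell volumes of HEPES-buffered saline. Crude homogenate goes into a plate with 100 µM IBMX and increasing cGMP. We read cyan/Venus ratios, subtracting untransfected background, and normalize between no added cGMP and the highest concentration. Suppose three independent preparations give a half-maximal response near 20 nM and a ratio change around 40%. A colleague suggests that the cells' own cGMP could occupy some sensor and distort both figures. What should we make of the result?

I first ask whether our zero is really zero. Subtracting untransfected homogenate removes autofluorescence, but it cannot cancel cGMP bound to the sensor, and normalization would simply hide that occupancy. So the colleague's mechanism is possible, and I need its size.

Unstimulated HEK293 cells make little cGMP. Taking a rough 10–100 nM inside the cells, hundredfold dilution leaves 0.1–1 nM. Against a 20 nM midpoint, that occupies about 0.5–5% of the sensor, shifting the midpoint by around a nanomolar and trimming the response by a couple of percentage points at most. A twofold error would need about 20 nM in the well, or 2 µM in resting cells. Transfected cells could hold extra cGMP on the sensor itself, but binding is reversible, so dilution favours release, and phosphodiesterases can act until IBMX is added. Continued synthesis should be negligible with GTP so diluted and no cyclase stimulus.

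The other difference I see is between the cGMP we add and the cGMP that stays free. If the sensor averaged roughly 1 µM in the cells, the well would contain 10 nM, and binding would add about 5 nM to the apparent midpoint. Much higher expression would matter more, but it would mean that the sensor binds more tightly than we measured. That would affect the exact constant without undermining nanomolar sensitivity, and repeating the curve with severalfold more dilute homogenate would reveal it.

I would therefore accept the result as an apparent half-maximal response near 20 nM and a ratio change around 40%, with endogenous cGMP unlikely to distort either appreciably. Assuming simple one-site binding, the sensor suits measurements from roughly 2 to 200 nM under these conditions, and is most informative at about 5–80 nM.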